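Two wells can hold the same sugar, one on albumin and one on polyacrylamide, and a protein may bind in only one. Verifying the coating doesn't prevent this, since the carrier possibly governs accessibility. In general, showing that a target is present doesn't show that it is in a form its partner can recognise.

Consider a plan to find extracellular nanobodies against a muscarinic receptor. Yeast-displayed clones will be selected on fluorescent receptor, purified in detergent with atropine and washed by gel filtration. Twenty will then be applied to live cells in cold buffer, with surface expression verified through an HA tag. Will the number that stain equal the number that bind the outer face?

Here too the target is verified, but is offered in just one state. Binding that needs an adjoining molecule will be missed in that molecule's absence. The HA signal corresponds to the coating check, and pocket occupancy to the carrier, although the mechanisms may differ. The count may therefore fall short.

Despite washout, selection can yield nanobodies that bind cells only with a certain ligand, frequently the one used in purification. Screen all twenty with vehicle, atropine itself, an agonist and two dissimilar antagonists. Preincubate for 30 minutes at 4°C, starting at 10 µM and using more for weak ligands, and maintain about 99% occupancy through acquisition. Titrate rescued clones with and without their ligand, and test the rest on permeabilized cells before calling them intracellular.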